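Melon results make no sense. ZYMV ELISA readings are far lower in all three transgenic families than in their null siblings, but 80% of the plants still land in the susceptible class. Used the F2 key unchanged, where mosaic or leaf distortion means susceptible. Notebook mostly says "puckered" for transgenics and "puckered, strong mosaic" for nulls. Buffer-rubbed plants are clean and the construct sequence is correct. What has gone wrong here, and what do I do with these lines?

Probably nothing has gone wrong with the lines, so keep all three. They appear to reduce virus and mosaic while still puckering, and your key calls either symptom susceptible. That worked if both symptoms travelled together in the F2, but a single gene may give only part of the parent's protection, and here the key hides the difference your notebook records.

I'd do the following:

- Rescore plants or photographs blind, with separate 0 to 4 grades for mosaic and puckering. Compare each with the null siblings, without summing the grades. Report these alongside the original classes, and treat the notes as provisional because unmentioned mosaic may still have been present.
- Repeat with 15 to 20 plants per family, plus nulls, the resistant parent and mocks, naming mosaic as the main symptom in advance. Score weekly for four weeks, since mosaic may only be delayed, and run ELISA on matched young leaves at two and four weeks, diluting sap into the linear range.
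- Check zygosity and expression. If the unaffected 20% are homozygotes or high expressers, dose is probably limiting, so advance those. Confirm they aren't inoculation escapes by testing their progeny.

If puckering persists regardless of dose, the resistant parent may contribute another gene, which you can test by crossing to it or revisiting F2 records for plants with puckering alone. Virus-triggered defence could also distort leaves, particularly if you see necrotic flecks. Provided your clean mocks included transgenics, a direct developmental effect is unlikely.

For now, describe the lines as partially resistant, with reduced virus accumulation and persistent puckering.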